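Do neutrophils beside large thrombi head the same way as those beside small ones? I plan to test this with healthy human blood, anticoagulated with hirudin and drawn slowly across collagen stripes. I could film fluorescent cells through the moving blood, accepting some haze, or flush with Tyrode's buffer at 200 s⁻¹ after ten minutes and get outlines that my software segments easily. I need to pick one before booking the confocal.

Heading is my readout, and the flush would change it. Healthy cells in this system favor crawling against the flow, but after that washout they move more slowly and no longer favor upstream. I could end up calling the two groups alike because both had lost the behavior. Pausing the pump has the same effect, and better segmentation can't recover it.

I'll accept the haze, stain directly in the blood, and keep it flowing at 100 s⁻¹ while I record speed and angle to the flow beside both sizes of thrombus.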